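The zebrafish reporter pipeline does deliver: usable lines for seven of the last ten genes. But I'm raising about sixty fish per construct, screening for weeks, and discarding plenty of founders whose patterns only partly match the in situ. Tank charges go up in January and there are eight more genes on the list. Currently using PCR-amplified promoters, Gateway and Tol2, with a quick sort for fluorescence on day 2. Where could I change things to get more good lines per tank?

I'd put the effort into choosing which embryos get a tank. Replace the quick fluorescence sort with a proper comparison against the in situ at the relevant stage, and raise only 25 to 30 healthy larvae with plenty of correctly placed cells and little ectopic signal. Inject about 25 pg each of clean plasmid and freshly thawed transposase mRNA into the cell at the early one-cell stage, since early integration improves transmission.

Use that same check to reject constructs. If fifty or so mosaics together don't cover the expected pattern, redesign before raising any. Your old records will help too: founders that are wrong in different ways suggest position effects, while those missing the same domain suggest a missing enhancer.

For position effects, consider phiC31 integration into a validated landing site such as the pIGLET lines. You need far fewer founders, though importing and establishing the stock takes months. For missing enhancers, add conserved or ATAC-positive regions, or use a Tol2 BAC or CRISPR knock-in, which I'd choose from the outset for developmental genes in large gene deserts.

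Finally, empty tanks sooner. Screen males as soon as they breed, score about 100 embryos per founder, and stop at two or three independent matching lines, freezing sperm from the spares. Try the smaller numbers on two genes, ideally now so you learn before committing the other six.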